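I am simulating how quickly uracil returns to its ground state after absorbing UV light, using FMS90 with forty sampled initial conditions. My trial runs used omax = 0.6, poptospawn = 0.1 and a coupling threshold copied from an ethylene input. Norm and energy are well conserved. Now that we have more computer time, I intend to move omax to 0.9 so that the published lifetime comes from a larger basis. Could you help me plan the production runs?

Leave omax at 0.6, because raising it could give you fewer useful basis functions. FMS90 uses that number twice. At the spawning point, it requires |S(parent, child)| > omax, where S is the overlap. After propagating the child back to the start of spawning mode, it requires |S(child, existing)| < omax for every existing function. At 0.9, the second test is lenient, but the first discards any child that is not almost identical to its parent. Population can lose routes to the ground state, making uracil look too long-lived even while norm and energy are conserved.

I would proceed in this order.

1. Replace the borrowed coupling threshold, which can matter more than omax. Run a few uracil pilots with a low csthresh, plot the nonadiabatic coupling magnitude against time, and pick a value that triggers spawning as each peak begins. Results do converge as csthresh decreases, so spend your extra computer time here.
2. Lower poptospawn to 0.01 or less. Above roughly 0.1, population can become stranded on functions that are forbidden to spawn.
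3. Retain the standard optimized Gaussian widths. The default time step, regularization threshold and overlap screening threshold should need no tuning.
4. Run the same subset of initial conditions with omax at 0.4, 0.5 and 0.6, and overlay the populations. This range rests on limited empirical evidence, so it needs checking for uracil.
5. If the curves separate, count accepted spawns and determine which test refused the rest. If you can modify the source, give each test its own threshold and vary them one at a time.
6. Run all forty initial conditions at one value within that range, and publish that lifetime with its settings. Leave any slower decay at 0.9 or 0.1 out of the error bar.

Agreement among these runs shows stability only. To assess accuracy, compare with exact quantum dynamics on a reduced model if you can afford it.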